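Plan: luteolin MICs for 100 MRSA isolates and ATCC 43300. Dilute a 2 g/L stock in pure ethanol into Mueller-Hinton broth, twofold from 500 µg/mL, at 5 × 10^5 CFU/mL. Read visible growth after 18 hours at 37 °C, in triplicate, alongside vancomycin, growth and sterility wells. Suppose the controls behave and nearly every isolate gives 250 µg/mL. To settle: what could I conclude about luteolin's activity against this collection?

The obvious reading is that luteolin has weak, uniform activity, with an MIC of 250 µg/mL. However, the stock is only 2 mg/mL, so that well also contains 12.5% ethanol, while the first well showing growth contains 6.25%. Ethanol alone stops S. aureus growing at roughly 10%, so it could produce exactly this endpoint across the collection. The vancomycin, growth and sterility wells would not reveal that. I should remake the stock in DMSO at about 50 mg/mL, hold solvent at 1% throughout, include solvent-only wells and watch for precipitation. As planned, the inhibition cannot be credited to luteolin. I could conclude only that 125 µg/mL failed to prevent growth under these conditions.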